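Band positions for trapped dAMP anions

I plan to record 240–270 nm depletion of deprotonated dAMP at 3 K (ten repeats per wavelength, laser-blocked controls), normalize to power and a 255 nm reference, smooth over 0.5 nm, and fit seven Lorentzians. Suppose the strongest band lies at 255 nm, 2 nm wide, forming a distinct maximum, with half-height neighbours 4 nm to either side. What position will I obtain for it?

The bands overlap somewhat, so it is reasonable to ask whether choosing Lorentzians could determine the fitted centre. Line shape matters most when a band is only a shoulder, or when neighbours lie within about one linewidth, because the fit can then trade position against width and height. Here the strongest band has its own maximum, and its neighbours are two full widths away and half as tall.

Taking the neighbours to be about 2 nm wide as well, each Lorentzian tail contributes only about 3% of the main peak's height at 255 nm. The slope of one such tail would move the maximum by roughly 0.01 nm, and the two neighbours pull in opposite directions, so even that largely cancels. Gaussian tails would contribute less still. Changing the profile could alter the fitted widths, areas and baseline, but any symmetric shape will centre on the same observed maximum.

Smoothing symmetrically over 0.5 nm, a quarter of the bandwidth, broadens the peak slightly without moving it. Power normalization removes the variation in laser output across the scan, while the 255 nm reference corrects drift and sets the vertical scale, so it does not pin the peak to that wavelength.

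You will obtain a position of 255 nm, or about 39,200 cm⁻¹ (4.86 eV), with its uncertainty set by wavelength calibration, step size and noise.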